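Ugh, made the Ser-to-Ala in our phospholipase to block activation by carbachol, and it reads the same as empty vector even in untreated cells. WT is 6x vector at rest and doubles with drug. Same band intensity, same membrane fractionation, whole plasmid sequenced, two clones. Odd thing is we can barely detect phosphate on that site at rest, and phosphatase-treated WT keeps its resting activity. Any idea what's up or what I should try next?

My best bet is that the alanine has broken the enzyme regardless of phosphorylation, and I'd try Ser-to-Gln next. Glutamine can't be phosphorylated but stays polar, and it can preserve resting activity where alanine doesn't, as at Ser-505 of PLD1. That may not carry over to your site, so make alternatives too. Losing only the regulatory phosphate should leave resting activity intact, since WT is barely phosphorylated at rest and survives phosphatase. Your controls already make expression, gross mislocalization and stray mutations unlikely.

I'd consider these causes, in order:

1. The hydroxyl makes a hydrogen bond needed for local folding or catalysis. Check conservation and contacts in a structure or AlphaFold model, and make sure it isn't the catalytic serine if your family uses one. Alongside Gln, try Thr, Cys and Asn. Thr keeps the hydroxyl but may still be phosphorylated, while Cys or Asn could give you an active, unphosphorylatable enzyme.
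2. The serine is needed for binding an activator or engaging the lipid surface, which crude fractionation would miss. Activity that returns with a soluble or detergent-dispersed substrate, or with excess activator, would point this way.
3. Transient phosphorylation is needed during maturation and is dispensable afterward. This is much less likely, but rescue by Asp or Glu and not by Gln, Cys or Asn would hint at it.

I'd make all six substitutions in one round and assay them at rest, alongside WT, Ala and vector. At matched expression, choose an unphosphorylatable one with (mutant − vector)/(WT − vector) near one, however little it resembles serine, and only then test carbachol. Meanwhile, immunoprecipitate WT and Ala and compare activity per amount of enzyme. If Ala is still dead, the defect is probably intrinsic, whereas recovery points to something in the cell.

The quickest test of your original question needs no mutant. Treat WT from carbachol-stimulated cells with phosphatase, with a phosphatase-plus-inhibitors control, and confirm loss of the phosphate by blot. A drop back to resting activity shows that the doubling depends on phosphorylation.

If no substitution preserves activity, leave the serine alone and disrupt a neighboring kinase recognition residue, or inhibit the kinase. For now, the Ala mutant can't tell you anything about carbachol activation, because it has no baseline activity to stimulate.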